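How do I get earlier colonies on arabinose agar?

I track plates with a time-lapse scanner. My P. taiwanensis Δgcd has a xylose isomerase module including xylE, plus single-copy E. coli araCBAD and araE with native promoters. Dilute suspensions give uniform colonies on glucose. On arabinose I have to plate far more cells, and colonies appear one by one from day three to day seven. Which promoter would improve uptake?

Try removing araE before boosting anything. Rare, staggered colonies suggest mutants escaping a harmful component. In your background, even one natively controlled araE copy can impair growth, while araCBAD alone suffices.

Restreak colonies derived from independent cultures, confirm prompt growth and sequence their cassettes for recurring stops or frameshifts. Then build araCBAD without araE or its promoter in the unevolved parent. Colony appearance time and expansion rate should match the retested isolates. Labs have had mixed outcomes, so scan both constructs together to check that this holds for yours.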